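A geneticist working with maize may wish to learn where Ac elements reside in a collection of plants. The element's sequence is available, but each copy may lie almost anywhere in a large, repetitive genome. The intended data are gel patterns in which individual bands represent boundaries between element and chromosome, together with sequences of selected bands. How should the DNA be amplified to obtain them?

A junction band arises when a primer pointing out of Ac is opposed by a second priming site in the neighboring DNA. The distance between the sites sets the band's size. A ligated adapter can provide the second site, and nested primers are often added for specificity. For maize Ac, these measures spend steps and oligonucleotides on junctions that a partly degenerate primer, called a walker, recovers without them.

The procedure to start with uses three oligonucleotides. The Ac primer faces outward, anneals at 72°C and has a 19-base 5' tail. The walker begins with the same tail, continues with ten degenerate bases and ends in a six-base palindrome. The third primer is the tail itself. Several walkers should be tried, each separately.

In the first round, 30–40 ng of genomic DNA is combined with 0.2 µM Ac primer and 0.3–0.5 µM walker. About 20 cycles with annealing at 72°C amplify the flanks linearly, after which one to three cycles at 55–65°C admit the walker. For the second round, the product is diluted 20- to 30-fold into a reaction containing 0.4 µM tail primer and given 23–29 cycles, with annealing and extension at 70–72°C.

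The resulting discrete bands are true junctions, although they represent an unknown fraction of the insertions present. Fragments primed by the walker at both ends do not overwhelm them. The likely reason is that walker priming is inefficient and such fragments need it twice, though linear enrichment of a multicopy target could instead be the main factor.

With a new template or primer, the first round is also run with each primer alone, and all three reactions are reamplified. Faint control smears need no action. Bands from the walker alone are a reason to try fewer permissive cycles or another walker. Bands from the Ac primer alone should be cloned and sequenced before any redesign, to distinguish mispriming from closely spaced inverted copies. Where only the pair yields bands, clone and sequence a few, confirm that Ac extends past the primer into flanking DNA, and survey the collection without nesting or ligation.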